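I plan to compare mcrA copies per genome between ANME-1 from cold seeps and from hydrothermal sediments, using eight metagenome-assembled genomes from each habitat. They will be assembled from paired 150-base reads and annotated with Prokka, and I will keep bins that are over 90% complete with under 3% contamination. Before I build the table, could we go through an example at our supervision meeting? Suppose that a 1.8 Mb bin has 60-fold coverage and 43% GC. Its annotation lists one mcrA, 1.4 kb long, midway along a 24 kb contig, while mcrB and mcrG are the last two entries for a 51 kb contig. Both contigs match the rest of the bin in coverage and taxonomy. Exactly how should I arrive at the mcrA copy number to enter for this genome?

The annotation suggests one copy, but it counts only what was assembled and called. Over 90% completeness doesn't guarantee any particular gene, while matching coverage and taxonomy make contamination an unlikely explanation for either contig.

What bothers me is the arrangement. I expect mcrA just downstream of mcrB and mcrG. If one operon had simply been split between contigs, mcrA would sit at an end, yet it has about (24 − 1.4)/2 = 11.3 kb on each side. Either the genes really are separated, or this is an additional copy and the operon's own mcrA lies beyond the 51 kb contig's end. At 1.4 kb, against the usual 1.7 kb or so, it could also be truncated or misannotated.

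Two similar copies could have collapsed into one and caused that very break. Would the matching coverage exclude this? An extra copy would raise the contig average only to 60 + 60 × 1.4/24 = 63.5-fold, so no. Prokka could also omit a partial gene running off a contig end.

I would therefore get the number from the reads. I'd map them back to the assembly, compare depth within mcrA with that of single-copy genes, and follow read pairs and the assembly graph downstream of mcrG, reassembling that region locally.

Depth near 2 × 60 = 120-fold, with links to both mcrG and the 24 kb contig's flanks, would support two collapsed loci. Depth near 60-fold would still mean two if a distinct mcrA emerged after mcrG. I'd enter one only if mcrG continued into other sequence with no sign of another copy, or the separation proved a misassembly. Before counting the short gene, I'd align its product to full-length McrA, recording it separately if it is a fragment.

For now I'd enter "unresolved, one annotated" and apply this procedure to all the bins. I lean towards two loci, possibly only one intact, but with only moderate confidence.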